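A microbiologist would naturally assume that a very slow-growing bacterium is seldom caught copying its chromosome. Yet a single gene near the copying start point can count high enough to mimic a duplication. Copying is probably slow too, so speeds borrowed from other species understate the excess.

A pollution chemist, knowing that copper powder destroys certain pesticides during sulfur removal, expects the same of copper granules. But coarse, acid-activated, rinsed granules largely spare them in solvent, probably because they expose less surface. Both people have made an unfamiliar case resemble the one that supplied their rule.

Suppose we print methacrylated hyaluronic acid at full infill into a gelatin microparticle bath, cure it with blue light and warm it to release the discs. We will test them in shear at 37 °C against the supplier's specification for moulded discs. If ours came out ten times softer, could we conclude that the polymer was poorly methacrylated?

Here the moulded disc is our other species, or our powder, and the print is the newcomer. The specification assumes continuous gel, which bath printing may not deliver. We could be expecting too much stiffness and rejecting good polymer.

For the related material GelMA, bath prints can be over sixteen times softer than castings, with about double the swelling, even at full infill. Particles probably get trapped and melt away, leaving pores. That loss can outweigh differences in methacrylation.

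For hyaluronic acid this is only a suspicion, and borrowing GelMA's factor would repeat the mistake. So cast and print from one preparation, across three independent batches, and measure modulus and swelling under matched conditions. If fabrication is responsible, your castings should meet the specification while your prints fall short.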